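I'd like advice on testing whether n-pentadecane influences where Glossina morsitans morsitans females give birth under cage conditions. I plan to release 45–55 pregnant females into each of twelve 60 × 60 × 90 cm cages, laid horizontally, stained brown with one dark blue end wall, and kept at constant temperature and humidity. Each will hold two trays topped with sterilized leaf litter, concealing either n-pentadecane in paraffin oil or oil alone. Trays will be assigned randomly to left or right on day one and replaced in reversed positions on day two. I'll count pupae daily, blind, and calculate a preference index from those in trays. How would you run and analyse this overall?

The first consideration is the blue wall, because tsetse respond strongly to colour and shade. A position bias could rival an odour effect, but random assignment followed by reversal prevents it from consistently favouring the treatment. Placing both trays equally far from that wall, under matched lighting, will also keep it from overwhelming the choice.

Cues left by earlier larvae could attract later births and exaggerate a chance lead. Daily replacement with fresh litter and lures limits this to within-day clustering, which adds variation without favouring either treatment when there is no real preference. Treating the cage as the replicate accommodates it.

Yield matters more. Females give birth about every nine or ten days, so fifty unstaged females would produce roughly ten pupae per cage over two days. Around 120 in total would reliably reveal only a preference of roughly 65:35 or stronger. Selecting visibly late-pregnant females should increase that yield severalfold.

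The design is sound and can run as planned. Use recently fed, late-pregnant females, a fixed dose, equal oil volumes, and matched litter depth and moisture, with ventilation between cages. Change trays at the same time daily, allow any larvae to pupate before the final tally, and record deaths and pupae outside the trays separately.

For each cage, sum both days and calculate (T − C)/(T + C), where T and C are the treated and control counts. Test the twelve indices against zero with a sign-flip permutation test. Estimate the treated share and its 95% confidence interval using a quasibinomial model of the cage totals, and check side and day effects in a secondary analysis of daily counts. A share reliably above 50% would show that n-pentadecane favours larviposition at this dose in cages, although it would not distinguish attraction from retention after arrival.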